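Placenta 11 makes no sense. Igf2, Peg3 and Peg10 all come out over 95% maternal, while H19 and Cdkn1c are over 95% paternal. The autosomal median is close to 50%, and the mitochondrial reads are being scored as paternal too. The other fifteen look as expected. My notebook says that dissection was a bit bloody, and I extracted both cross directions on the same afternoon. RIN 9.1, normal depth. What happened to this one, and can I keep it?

Placenta 11 almost certainly has its cross direction mislabelled. The imprints are cleanly reversed, and mitochondria come from the mother, so your pipeline has the parents backwards. Maternal blood would push the autosomal median towards maternal and couldn't make H19 paternal.

1. Compare its mitochondrial strain with the breeding records and tube labels to establish the real dam's strain.
2. Check the sample sheet and that afternoon's extractions. A straight swap would reverse two samples, so a single wrong entry or wrong tube is likelier.
3. If it's male, confirm the sire's strain from Y-linked reads. If female, placental X expression should favour the dam's strain.

You can keep it once these agree. Correct the direction, rerun and record the change. If you can't trace its litter, omit it from analyses needing that information.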